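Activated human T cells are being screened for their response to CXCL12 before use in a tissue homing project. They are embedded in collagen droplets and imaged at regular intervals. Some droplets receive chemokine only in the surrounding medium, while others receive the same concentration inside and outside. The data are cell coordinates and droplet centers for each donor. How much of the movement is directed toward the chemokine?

Each step changes a cell's distance from the center by Δr, giving outward velocity v = mean(Δr)/Δt. Random steps roughly cancel away from the rim, whereas steps guided by free chemokine accumulate.

Suppose both compartments receive concentration c, but collagen binds a fraction f. The gel initially holds (1 − f)c free, leaving an excess fc outside. The matched droplet can thus produce a chemotactic drift d. If the test response is C, subtraction returns C − d, removing real signal.

A droplet without chemokine has c = 0 and cannot develop that excess. Add this condition, confirm its v is near zero, and calculate chemotaxis as v(medium only) − v(none), with confidence intervals across donors. Add gel-only droplets too, which should give negative v. Use matched droplets for chemokinesis, calculated as their mean speed minus unstimulated speed, keeping windows and frame intervals identical.

Binding is an untested explanation for limited neutrophil observations, so measure and report your own d. Subtraction remains reasonable if it is zero.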